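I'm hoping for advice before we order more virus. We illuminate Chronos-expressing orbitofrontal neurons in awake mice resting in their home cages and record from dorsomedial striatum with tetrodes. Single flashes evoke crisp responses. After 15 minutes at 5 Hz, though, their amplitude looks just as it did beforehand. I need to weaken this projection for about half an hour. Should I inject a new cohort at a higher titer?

Hold the order, because your virus may be fine. Slice protocols carry over to only some awake preparations, and this projection can ignore both 5 Hz and theta-burst.

Verify evoked spiking, then try 60 Hz for five minutes, which should produce marked depression lasting tens of minutes. Record half an hour on each side, and track locomotion. Average tetrodes within mice, normalize to baseline, and subtract the change in time-matched animals given only test flashes. If 60 Hz works, your preparation can change. Confirm this yourself, since support is slim and outcomes differ across laboratories.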